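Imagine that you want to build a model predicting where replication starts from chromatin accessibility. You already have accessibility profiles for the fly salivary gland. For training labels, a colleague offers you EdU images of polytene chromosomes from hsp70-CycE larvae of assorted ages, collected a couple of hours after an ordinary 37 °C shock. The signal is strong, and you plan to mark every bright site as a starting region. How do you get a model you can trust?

Make fresh slides from larvae given half an hour at 35 °C. Those two degrees determine what your labels mean. After 37 °C, nuclei trickle into S phase, and our best explanation is that heat halts transcription and each cell gets going again at its own pace. Your colleague's bright sites therefore include places that replicate well after the start, and your model would faithfully learn those mistakes. With gentler heating, everyone is through the door in around twenty minutes.

Age matters too. Take larvae that will soon pupate, because younger ones are busy with endocycles of their own. Rest them at room temperature, dissect seventy to ninety minutes after heating, give seven to ten minutes of 4 µM EdU in PBS, and fix right away. Then annotate the faint nuclei that have a few dozen bright spots and dark compact bands.

The case for this temperature is qualitative, so check your stock every ten minutes from sixty to a hundred, alongside unheated siblings. Before you train anything, confirm that your sites also light up in naturally early nuclei.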